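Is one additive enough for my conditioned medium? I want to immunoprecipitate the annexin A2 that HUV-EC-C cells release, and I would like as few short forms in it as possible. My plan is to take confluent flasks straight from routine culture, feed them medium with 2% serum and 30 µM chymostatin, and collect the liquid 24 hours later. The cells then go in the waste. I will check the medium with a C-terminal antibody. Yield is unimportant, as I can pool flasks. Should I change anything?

Your cells never see EGTA, and you are keeping only the medium. For that fraction of unstripped HUV-EC-C cultures, chymostatin by itself removes nearly all the annexin A2 fragments.

A single inhibitor falls short when the sample is the cell surface. Two protease activities cut the protein there, giving products of almost equal size, around 33 kDa. On cells recovering from an EGTA strip, chymostatin or a plasmin inhibitor only weakens that band, and it takes chymostatin together with α2-antiplasmin to hold nearly everything at 36 kDa. Even on cells like yours, chymostatin leaves some fragments on the surface, but you are throwing that material away.

There is no reason to borrow the surface recipe. In stripped cultures it actually raises one fragment in the medium, along with the total amount released.

Collect at 24 hours, spin out any floating cells, and run an aliquot beside fresh lysate on your C-terminal blot so that you have a 36 kDa reference. Go ahead with chymostatin alone.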